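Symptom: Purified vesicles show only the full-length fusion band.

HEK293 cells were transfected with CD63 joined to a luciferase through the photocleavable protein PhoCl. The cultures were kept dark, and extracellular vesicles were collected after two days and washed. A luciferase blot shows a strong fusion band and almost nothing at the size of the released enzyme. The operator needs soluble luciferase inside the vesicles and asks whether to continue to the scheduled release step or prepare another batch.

Action: Keep the batch and continue to the release step.

An uncleaved preparation is a reason to start over when the linker is the NS3 protease module TimeSTAMP and the cells were grown in asunaprevir. That linker does not appreciably resume cutting in isolated vesicles, even after washing and warming, so the vesicles have to be produced without the drug.

This construct uses PhoCl. Violet light breaks its backbone directly and passes readily through a vesicle membrane, so no protease has to recover from inhibition. Intact fusion is just what a culture kept in the dark should give, and loading first and releasing afterward is the correct order.

1. Set aside a foil-wrapped aliquot as the unexposed reference.

2. Spread other small aliquots in shallow layers and illuminate them at about 405 nm for a range of times. The exposure needed depends on your lamp and geometry. Prevent the samples from heating up.

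3. Allow time for the fragments to separate, since dissociation follows cleavage over minutes or longer.

4. Blot equal particle numbers and calculate the cleaved fraction as released/(released + fusion). The smaller band should strengthen with exposure, although conversion may be incomplete. A denaturing gel reports backbone cleavage and does not by itself prove that the fragments separated inside the vesicle.

5. Measure luciferase activity in lysed aliquots. Choose the shortest exposure that gives ample released enzyme per particle while preserving activity.

6. Confirm the location by adding protease with and without detergent and blotting again. Enclosed cargo should be digested only when the membrane is dissolved.

7. Illuminate the rest of the batch at the same liquid depth and settings, then use or freeze it.

If the smaller band fails to appear, check the wavelength and the light output at the sample before changing the culture conditions.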